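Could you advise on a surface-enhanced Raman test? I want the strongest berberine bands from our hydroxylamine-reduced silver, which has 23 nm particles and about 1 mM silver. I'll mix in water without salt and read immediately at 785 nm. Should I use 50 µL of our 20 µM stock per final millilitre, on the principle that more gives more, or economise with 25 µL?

Settling is the usual fear with aggregated colloid, but reading immediately takes care of it.

Choosing the larger dose can backfire when that ingredient drives product formation, just as surplus reagent inexplicably reduces ketone labelling in natural organic matter. Berberine aggregates this silver, and at 10–100 µM gives severalfold less than its best signal.

Such a loss requires passing the optimum, and your options work out to 1 and 0.5 µM. Under your conditions, signal climbs from undetectable at 0.1 µM to a sharp maximum near 1 µM. The 700 nm extinction band is strongest there too, which tells us more than calculated coverage or aggregation alone. Add 50 µL to 950 µL of colloid and measure as planned.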